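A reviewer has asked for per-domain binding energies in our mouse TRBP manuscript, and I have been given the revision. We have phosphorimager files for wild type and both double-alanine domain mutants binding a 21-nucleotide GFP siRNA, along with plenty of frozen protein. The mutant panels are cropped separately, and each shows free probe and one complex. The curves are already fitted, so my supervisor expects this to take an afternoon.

The arithmetic is quick, but ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] describes a domain only if I am comparing complexes with the same makeup. TRBP with one domain out of action can bind less tightly while forming something larger than wild type does. Multimerization is the likely reason, and those cropped panels would conceal it.

First I want the mutants next to wild type, with enough dilute and concentrated lanes to show its one-protein and two-protein complexes. A mutant band above both would be suspicious, since the substitutions barely alter mass. They can alter charge, though, so the real test is size exclusion. I'll choose at least three protein concentrations through each transition, track TRBP by western blot, and include siRNA-only and protein-only injections. I am looking for apparent mass that keeps growing as I add protein.

If sizes hold steady and the stoichiometries match, the reviewer gets energies. If they don't, I'll supply apparent Kd values with sizes and propose testing isolated, verifiably monomeric domains. I can't simply correct the existing fits, because avidity and protein sequestration would push them in opposite directions.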